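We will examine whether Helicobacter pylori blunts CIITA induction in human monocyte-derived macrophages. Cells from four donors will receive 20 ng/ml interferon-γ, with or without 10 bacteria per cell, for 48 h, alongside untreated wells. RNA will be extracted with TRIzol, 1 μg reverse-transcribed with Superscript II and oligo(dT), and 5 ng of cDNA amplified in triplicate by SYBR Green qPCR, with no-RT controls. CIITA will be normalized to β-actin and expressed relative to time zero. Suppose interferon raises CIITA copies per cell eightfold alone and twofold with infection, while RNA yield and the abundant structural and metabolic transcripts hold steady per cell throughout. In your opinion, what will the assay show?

The reported quantity is the ratio of CIITA to β-actin, so a step can distort it only by affecting the two differently, and doing so unequally between treatments.

The first candidate is the treatment itself. Interferon-γ and H. pylori both remodel the macrophage cytoskeleton, and adherence to plastic for 48 h could also alter β-actin expression. To manufacture the whole difference, however, infection would have to raise β-actin mRNA fourfold. Abundant structural transcripts are steady per cell here, and β-actin is one of them, so the denominator holds.

The bacteria also contribute nucleic acid, since TRIzol extracts their RNA along with the host's. This could dilute the human share of each microgram, but total yield is unchanged, oligo(dT) primes bacterial RNA poorly, and any dilution affects both human transcripts equally. Carried-over phenol or guanidinium could inhibit Superscript II, and oligo(dT) can under-represent sequences far from the poly(A) tail, but with intact, identically handled RNA these biases cancel against time zero.

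Finally, SYBR Green reports any double-stranded product, including primer dimers and amplified genomic DNA, for which β-actin pseudogenes are a familiar source. Background would need to approach the baseline CIITA signal, or the far larger β-actin signal, to compress the changes seriously. Macrophages express CIITA basally at levels that should be measurable in 5 ng of cDNA, and the no-RT controls and melt curves would expose such background.

The assay should therefore show about eightfold CIITA induction with interferon alone and about twofold with interferon plus infection, with untreated wells near one if their baseline holds. At near-ideal amplification efficiency, these correspond to normalized threshold cycles about three cycles and one cycle earlier than time zero. The roughly 75% lower CIITA level in infected cultures would correctly indicate that H. pylori blunts its induction.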